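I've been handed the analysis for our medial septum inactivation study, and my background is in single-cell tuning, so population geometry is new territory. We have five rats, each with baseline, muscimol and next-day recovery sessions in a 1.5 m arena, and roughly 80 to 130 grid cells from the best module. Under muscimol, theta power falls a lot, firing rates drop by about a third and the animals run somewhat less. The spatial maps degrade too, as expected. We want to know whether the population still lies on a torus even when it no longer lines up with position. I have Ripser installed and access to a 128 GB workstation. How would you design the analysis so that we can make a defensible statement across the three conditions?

I'd build the design around comparing muscimol with baseline data degraded to the same quality. Fewer spikes and less running can erase a barcode while the torus remains, so a negative result alone would say little.

Select cells on baseline only and track them across conditions. If identities don't survive overnight, treat recovery as a separate population of equal size. Within each rat, match running time and speed distributions, and thin spikes to equalize each cell's rate, repeating about 20 times. Check whether thinned baseline still shows a torus before going further.

Start with 10 ms bins, 50 ms Gaussian smoothing, speeds above 2.5 cm/s, z-scoring and six principal components. Downsample by density to about 1,200 points and run Ripser through H2 with cosine distance, which your workstation can handle. A torus gives two long H1 bars and one H2 bar. Test the second H1 bar and longest H2 bar against the longest corresponding bars from 500 shuffles, circularly shifting each cell independently. Fix settings on baseline. Because theta itself can aid detection, repeat with about 150 ms smoothing, and also with baseline spikes jittered over a theta cycle.

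Before the density step, take both the 15,000 most active bins and 15,000 random bins from every condition, and report both. Active bins usually reveal a recorded torus best, probably because they mark oscillation peaks, but without oscillations they can concentrate noise, so that rule alone could mimic a loss of the torus. Whether muscimol has this effect is uncertain. Gauge the risk by simulating Poisson cells on an intact torus, with and without shared theta modulation, under both rules.

Add two tests that tolerate noise better. First, ask whether pairwise correlations still follow baseline phase offsets, after regressing out population rate. Second, obtain baseline toroidal coordinates by cohomological decoding, fit each cell's tuning to them, then decode muscimol activity with half the cells and predict the other half. Prediction above shuffle, while the decoded phase drifts relative to position, is the dissociation you want. These tests also provide your fallback if barcodes are marginal.

Show all five rats individually, treating the rat as the replicate. Significant barcodes plus preserved cell relationships support a persisting torus. Preserved relationships alone support retained coordination. Claim disruption only if both fail under muscimol (barcodes under both selection rules), survive in matched baseline and return on recovery. If matched baseline fails too, the topology is inconclusive for that rat.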